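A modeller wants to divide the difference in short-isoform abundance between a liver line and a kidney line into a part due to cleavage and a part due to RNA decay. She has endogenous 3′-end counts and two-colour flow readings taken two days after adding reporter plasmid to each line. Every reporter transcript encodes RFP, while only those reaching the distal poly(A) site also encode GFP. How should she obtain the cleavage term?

Let p be the fraction of transcripts cleaved proximally. RFP scales with all transcripts and GFP with the fraction 1 − p, so RFP/GFP = k/(1 − p), where k reflects translation and detection. A control lacking the proximal site measures k. Assuming that both reporter isoforms have similar stability and RFP output, subtraction gives:

S = log2(RFP/GFP) − log2(k) = −log2(1 − p).

However, cleavage is coupled to transcription, so p belongs to a particular template in a particular line. Subtracting the control removes k but cannot turn a plasmid's p into a chromosome's p. Transient plasmids can give similar values in lines whose genes are processed differently, and her model would wrongly assign the missing difference to decay.

She should therefore integrate inducible versions of both constructs with piggyBac, select three pools each per line for about two weeks until free plasmid clears, and calculate S from medians of RFP-positive cells about 48 hours after induction.

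The masking has limited evidence and no established mechanism or conversion factor. She should check the new difference's direction against her endogenous counts before fitting.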